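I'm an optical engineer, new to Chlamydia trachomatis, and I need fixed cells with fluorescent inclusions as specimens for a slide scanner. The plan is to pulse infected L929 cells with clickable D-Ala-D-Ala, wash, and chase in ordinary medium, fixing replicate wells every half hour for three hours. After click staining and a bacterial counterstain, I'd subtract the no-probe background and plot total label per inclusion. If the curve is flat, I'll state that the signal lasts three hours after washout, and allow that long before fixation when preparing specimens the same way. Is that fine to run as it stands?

What is needed here is a specimen that still fluoresces when fixed up to three hours after washout, and what gets recorded is fluorescence in specimens fixed across that same interval. Those match closely, so I'm looking for a way a flat curve could mislead.

The dipeptide goes into chlamydial peptidoglycan, which forms narrow rings at division sites and is remodeled as the bacteria divide. A flat total could hide turnover, with probe retained in the host cell or recycled by the bacteria replacing what is lost. That would matter for a claim about peptidoglycan stability. The proposed statement is only that signal persists, though, and any replenishment should happen equally in later specimens given the same pulse and washes.

Could growth spoil the measure? Three hours allows roughly one division, so label may spread among more bacteria and individual rings may dim. The scanner's target is the whole inclusion, however, and I expect its size to change only modestly over that time. Could dark inclusions drop out of the analysis and hold the average up? The bacterial counterstain lets them be found independently of the click signal. Could the curve be flat because it is all nonspecific staining? The no-probe subtraction would leave it near zero, making that failure obvious. Cumulative bleaching is not an issue either, since each time point is a separate well and the dye is attached after fixation.

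None of these undermines the intended use, and I'm confident the plan is fine to run as it stands. If the curve is flat and above background, you can state that the signal lasts three hours after washout under these conditions and allow that interval for specimens prepared the same way.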